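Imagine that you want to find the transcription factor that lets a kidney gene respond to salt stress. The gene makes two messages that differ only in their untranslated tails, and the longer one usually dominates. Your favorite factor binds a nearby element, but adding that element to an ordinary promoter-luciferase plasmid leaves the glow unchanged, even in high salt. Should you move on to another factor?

Don't move on yet. Your plasmid's SV40 polyadenylation site already cleaves almost everything. If the element helps a weak site finish transcripts, you'd never see it. So keep the native promoter, swap in the gene's proximal site, and test both versions with and without the element. Divide the proximal version's fold change by the SV40 version's. A value above one, with proximal output actually rising, suggests better processing. We know few such examples, so check yours by disrupting the genomic element, adding salt, and measuring both isoforms as well as total message.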